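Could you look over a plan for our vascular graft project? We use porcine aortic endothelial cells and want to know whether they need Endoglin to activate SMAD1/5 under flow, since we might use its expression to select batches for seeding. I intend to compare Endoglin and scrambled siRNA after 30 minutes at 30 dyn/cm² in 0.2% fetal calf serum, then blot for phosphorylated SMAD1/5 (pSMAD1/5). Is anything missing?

Build the comparison around full medium, with 20% serum and 50 µg/mL endothelial cell growth supplement, and collect lysates at 30 minutes and 24 hours. In human umbilical vein cells, the drop you're looking for appears with brief flow in low serum. With 20% serum it is undetectable early, and by a day the knockdown cells have much more pSMAD1/5 than controls. Your pig cells may differ, which this design will reveal.

Precede the long run with a 2.5-hour ramp and keep static partners for both siRNAs. Attribute a rise to flow only if it exceeds the static rise. Retain your starved comparison, and repeat it with about 1 ng/mL BMP9. If that erases the deficit, control ligand dose in future.

Why would the effect change like this? The mechanism hasn't been demonstrated. Endoglin may help gather scarce BMP9/10, become unnecessary when ALK1 is saturated, and later restrain signaling by shielding ligand from the type II receptor.

Treat Endoglin as an acute requirement across media only if the deficit survives all three 30-minute conditions, and hold off selecting batches until you know.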